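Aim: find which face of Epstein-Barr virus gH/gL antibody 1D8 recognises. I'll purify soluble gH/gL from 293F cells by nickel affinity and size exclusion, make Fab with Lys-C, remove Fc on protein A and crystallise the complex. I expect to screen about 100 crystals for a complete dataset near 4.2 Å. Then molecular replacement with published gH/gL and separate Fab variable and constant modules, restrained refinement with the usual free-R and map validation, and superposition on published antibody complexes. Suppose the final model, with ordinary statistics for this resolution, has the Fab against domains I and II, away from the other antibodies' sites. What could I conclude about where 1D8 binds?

At 4.2 Å, domain shapes and the course of much of the backbone are visible, while most side chains are poorly defined. The question is whether molecular replacement could put the Fab on the wrong face altogether. That is very unlikely here. The search models are known folds, and a Fab is about 50 kDa, roughly a third of the complex's protein mass. Misplacing that much scattering matter would give a high free R, poor density and large unexplained difference features, which ordinary validation would expose. The separately placed variable and constant modules must also join into a sensible Fab, with its antigen-binding loops facing gH/gL, which a false solution would hardly achieve.

Individual hydrogen bonds and side-chain contacts remain tentative, but identifying a face depends on features tens of ångströms across, well within the reach of these data.

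I could conclude that 1D8 binds the domain I and II region of gH/gL, at a site distinct from those of the antibodies compared.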